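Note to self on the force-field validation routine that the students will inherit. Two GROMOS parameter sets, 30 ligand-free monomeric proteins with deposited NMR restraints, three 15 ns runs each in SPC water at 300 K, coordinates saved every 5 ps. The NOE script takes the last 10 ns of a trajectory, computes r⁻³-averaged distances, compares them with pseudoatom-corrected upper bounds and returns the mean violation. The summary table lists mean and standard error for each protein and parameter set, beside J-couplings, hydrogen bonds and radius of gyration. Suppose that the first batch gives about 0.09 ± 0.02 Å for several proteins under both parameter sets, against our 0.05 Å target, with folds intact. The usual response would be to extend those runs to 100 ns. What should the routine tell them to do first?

Going from 15 to 100 ns costs nearly seven times as much in total, so we should ask what the 0.09 Å actually measures. The folds are intact, which argues against gross instability. Pseudoatom corrections are already included. Averaging as r⁻³ is reasonable for runs this short, and switching to r⁻⁶ would lower the violations simply by changing our yardstick. A few misassigned restraints could spoil one protein, but explain several less readily. Similar results from both parameter sets could reflect a shared weakness, though they also share an analysis script.

So let us follow that script. It takes one trajectory and returns one violation, and our table then reports a mean and standard error, apparently across the three runs. That asks each run to satisfy every bound by itself. An NOE, however, comes from a population of molecules, and different conformations can supply different contacts. We have been treating the average of three scores as the score of the combined ensemble without checking that they agree.

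They need not. Take an invented restraint with a 4.5 Å bound and effective distances of 3, 6 and 6 Å in our three runs. Scored separately, the violations are 0, 1.5 and 1.5 Å, averaging 1 Å. If we average r⁻³ across the runs first, the effective distance is about 4.0 Å and the violation disappears. Pooling can only lower the mean violation or leave it unchanged. Our modest standard error does not rule out a large effect, because runs can have similar scores while violating different restraints.

Longer runs might well improve the number as each visits more conformations, and we would then teach everyone that 100 ns is necessary when the existing frames might have sufficed. We cannot yet say that pooling will reach 0.05 Å, since all three runs may miss the same contacts, but I am confident it comes first, and it takes minutes.

The routine should tell us to pool the last 10 ns of all three runs for each protein and parameter set, average r⁻³ over those frames, and only then calculate violations. We compare that result with the target before extending anything.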